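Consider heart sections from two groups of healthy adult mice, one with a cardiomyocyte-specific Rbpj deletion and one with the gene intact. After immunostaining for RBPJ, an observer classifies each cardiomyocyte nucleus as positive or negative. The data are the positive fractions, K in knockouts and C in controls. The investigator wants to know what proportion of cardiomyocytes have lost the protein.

A nucleus scores positive when it contains RBPJ and the antibody reveals it. Let d be the proportion that lost the protein, and let s be the probability that an undeleted nucleus stains. With negligible background and equal s in both genotypes, C = s and K = s(1 − d). Therefore:

**d = 1 − K ÷ C**

Simply counting negative knockout nuclei gives 1 − K = d + (1 − s)(1 − d). As s approaches zero, this approaches 100% regardless of deletion. The ratio fails too, because its denominator vanishes into noise.

The essential task is thus to make s large, which chiefly means choosing the right antibody. Clone T6709 reports Notch activation in tissue, leaving s near zero in resting adult heart even though RBPJ is present. Amplification cannot be counted on to rescue it. Stain for total RBPJ, for example with Cell Signaling's rabbit monoclonal D10A4, and then apply the formula.

This distinction between clones is qualitative, and reports conflict. Measure C with each on spare control sections before estimating d.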